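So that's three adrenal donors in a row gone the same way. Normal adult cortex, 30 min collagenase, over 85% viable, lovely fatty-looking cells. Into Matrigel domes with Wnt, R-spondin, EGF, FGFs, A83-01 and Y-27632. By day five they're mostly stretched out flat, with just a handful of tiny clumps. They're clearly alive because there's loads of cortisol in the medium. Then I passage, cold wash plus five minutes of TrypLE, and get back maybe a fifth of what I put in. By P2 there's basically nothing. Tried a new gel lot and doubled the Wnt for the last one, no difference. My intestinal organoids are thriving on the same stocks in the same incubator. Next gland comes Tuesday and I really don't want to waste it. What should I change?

Drop the domes. Unlike intestinal stem cells, adult cortical cells divide little and form organoids by aggregating, which gel probably hinders. They spread instead and are lost at harvest. On Tuesday, I'd do this:

1. Seed most cells without matrix, 30,000 per well in low-attachment 24-well plates. Keep your cocktail, including EGF and FGFs, with WNT3A at 200 ng/mL. Feed every three days, retaining the aggregates that should appear within a week.
2. Digest the capsule and adhering cortex separately, since progenitors sit there and are easily trimmed away.
3. Keep one dome to compare recovery, as the suspension method is still new. At harvest, check the plastic and supernatant, because flattened cells stay attached and fatty ones float.
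4. Freeze spare cells.

Set splits by cell recovery and plan to finish by P3, after which growth slows. SF-1 staining with EdU will distinguish cortical growth from dividing fibroblasts. If nothing cortical divides, use unpassaged aggregates, 5,000 cells per low-attachment U-bottom well, in DMEM/F12 with 5% serum and Y-27632.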